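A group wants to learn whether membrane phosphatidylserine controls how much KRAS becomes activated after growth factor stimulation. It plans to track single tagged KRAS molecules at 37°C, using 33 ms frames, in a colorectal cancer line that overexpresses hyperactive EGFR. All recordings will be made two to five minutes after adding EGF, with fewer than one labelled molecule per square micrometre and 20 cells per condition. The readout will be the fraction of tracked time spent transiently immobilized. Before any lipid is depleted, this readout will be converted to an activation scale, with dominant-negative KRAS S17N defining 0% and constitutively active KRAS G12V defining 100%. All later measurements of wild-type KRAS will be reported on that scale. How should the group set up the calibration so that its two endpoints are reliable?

We would naturally record both mutants just as we record wild type, so let's check whether their immobilization would really represent off and on.

Sparse labelling limits tracking errors, and the shared temperature and frame rate make missed brief pauses a broadly common limitation. Twenty cells is reasonable if we treat cells, rather than tracks, as replicates. G12V resists GAP-stimulated hydrolysis and stays largely GTP-bound, so it is a sensible upper reference.

S17N is more troubling, because it is more than inactive KRAS. It binds nucleotide poorly and acts as a dominant negative by holding on to exchange factors such as SOS. We would be recording two to five minutes after EGF, in cells with abundant hyperactive EGFR, just when SOS should be concentrated at receptor complexes. Although findings on this vary from lab to lab, S17N could therefore stall there without being active, and our readout cannot distinguish that from a signalling pause.

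If so, our zero would be too high, compressing or even inverting the scale, and wild type could score below 0%. More cells would only make the wrong endpoint more precise. Simply omitting EGF may not fix it either, since this receptor may signal without added ligand.

So before fixing the scale, we should record S17N and G12V at matched low expression, both after EGF and after serum starvation with EGFR inhibition, including inhibited wild type as an independent low reference. We keep stimulated S17N as zero only if it matches both inhibited low references and sits well below stimulated G12V. Otherwise, we use inhibited wild type, confirming low GTP loading of the tagged protein by RAF-binding-domain pull-down. We should also remeasure the endpoints after phosphatidylserine depletion, which might change immobilization without changing activation.

We should expect stimulated S17N to sit above the true floor. The mechanism gives us moderate confidence in that direction, but little about the size.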